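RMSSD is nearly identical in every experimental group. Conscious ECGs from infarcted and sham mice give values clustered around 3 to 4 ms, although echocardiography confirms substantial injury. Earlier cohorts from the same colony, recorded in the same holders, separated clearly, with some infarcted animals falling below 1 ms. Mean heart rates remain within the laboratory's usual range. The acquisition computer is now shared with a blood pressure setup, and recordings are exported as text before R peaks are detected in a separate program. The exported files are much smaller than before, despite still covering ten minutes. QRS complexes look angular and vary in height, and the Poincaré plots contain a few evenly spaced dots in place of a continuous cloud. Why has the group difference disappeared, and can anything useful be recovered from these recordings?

The ECG has almost certainly been undersampled, either through the blood pressure setup's acquisition settings or during export. That explains the small files, angular complexes and Poincaré grid. Rounding R peak times creates an RMSSD of roughly 0.7 times the sampling interval, so 200 Hz gives about 3.5 ms and swamps values below 1 ms.

Check the time step in the text file or the spacing of the dots, where 5 ms means 200 Hz. Then open the native files. If they were acquired at full rate, exporting again without downsampling recovers everything.

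Otherwise, try sinc or spline upsampling followed by QRS template matching. Validate this by reducing your earlier good recordings to the same rate and seeing whether their original RMSSD values return. It may work at 500 Hz, but is unlikely to at 200 to 250 Hz. Mean heart rate, obvious arrhythmias and slow trends remain usable, and low frequency power may survive, but the present RMSSD values are not evidence that the groups are alike.

Record any surviving mice again at 2 to 4 kHz with the low-pass filter at 500 to 1,000 Hz. Save a dedicated ECG settings file and inspect one export before each session.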